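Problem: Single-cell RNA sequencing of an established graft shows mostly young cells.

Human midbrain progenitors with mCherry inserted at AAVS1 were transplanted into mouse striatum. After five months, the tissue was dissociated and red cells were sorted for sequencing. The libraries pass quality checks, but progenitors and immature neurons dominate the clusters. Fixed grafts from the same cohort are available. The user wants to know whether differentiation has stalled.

Possible cause: The sorting gate may have discarded mature neurons. An AAVS1 insertion can lose expression during neuronal differentiation, sending human cells into the waste along with mouse cells. Support for preferential loss in mature neurons is limited, so confirm it locally.

Diagnosis: Use the intact grafts, since dissociation also destroys fragile neurons. Label sections for human nuclear antigen together with NeuN, DCX or SOX2. Classify human cells while blind to mCherry, then grade their native signal as bright, dim or absent, matching the sorting threshold as closely as you can. For every animal, divide bright cells by total human cells within each class. A smaller bright share among mature neurons indicates that the gate skews the sample toward youth.

Remedy: Collect nuclei from the dissected graft without an mCherry gate, and separate human from mouse by aligning reads to both genomes. Describe the existing libraries as the mCherry-positive population. If nearly all human neurons prove bright, look for another cause. Finding dark neurons does not itself establish maturity, because human cells develop slowly.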